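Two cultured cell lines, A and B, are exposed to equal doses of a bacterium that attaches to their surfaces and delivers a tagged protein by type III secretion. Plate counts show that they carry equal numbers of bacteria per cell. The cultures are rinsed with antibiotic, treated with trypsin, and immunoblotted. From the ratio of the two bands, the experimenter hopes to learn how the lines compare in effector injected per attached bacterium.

Begin with what survives trypsin. Suppose each cell has E external bacteria, each injecting an amount a, and I internal bacteria, each contributing an amount b by containing or secreting effector. In a simple model, the signal per cell is

S = aE + bI.

The experimenter wants to compare a, but plating supplies only N = E + I. Normalizing gives

S/N = a + (b − a)(I/N).

Thus lines with identical a and N can give different bands when their internal fractions differ. Those fractions can differ severalfold even for mainly extracellular bacteria. Dividing by E also fails, since S/E = a + bI/E retains the internal term. We must therefore observe I and E separately.

1. Infect parallel chamber slides, matching the blot's medium, dose, and duration. Add an earlier time point before cells round.
2. Label external bacteria with a surface antibody. Fix, permeabilize, and label all bacteria in a second color, so that this color alone identifies internal bacteria. Stain the effector tag and actin too.
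3. Estimate I and E from roughly 150 cells per condition across independent experiments. Effector gathered around internal bacteria suggests secretion from within.
4. Compute the A-to-B ratios of S, I, and E. If bI dominates and b is similar between lines, the S ratio approaches the I ratio, so such agreement implicates uptake.
5. Remeasure signal and counts for every strain or treatment, because effectors can change I. Plot S against I, and check whether equalizing I equalizes S.
6. Assay modification of a host substrate. Higher S with less modification warns that S may include effector that never reaches its targets.

When S follows I, report greater cell-associated effector accompanying greater internalization. When I is negligible or similar between lines, a difference in a is a reasonable interpretation. Because a and b remain unknown, the argument is correlative and yields no general correction factor. It neither quantifies effector retained inside bacteria nor excludes an additional difference in surface injection.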